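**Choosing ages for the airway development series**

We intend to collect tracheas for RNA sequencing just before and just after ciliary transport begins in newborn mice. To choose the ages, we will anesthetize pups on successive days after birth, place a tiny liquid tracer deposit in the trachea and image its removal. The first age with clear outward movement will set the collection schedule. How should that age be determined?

These pups will be breathing, which can move tracer in newborns without ciliary help and suggest too early an onset.

1. Compare normal and cilia-defective pups, alive and euthanized, because labs obtain different results on this effect.
2. If defective pups clear only alive, or you cannot check, deposit and image immediately after euthanasia at 37°C. This removes breathing, and older normal pups will show whether ciliary transport survives your handling.
3. Subtract no fixed background, since breathing adds little once cilia work.
4. Schedule collections around the earliest age with transport clearly above that of cilia-defective pups, or with sustained outward transport after euthanasia.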